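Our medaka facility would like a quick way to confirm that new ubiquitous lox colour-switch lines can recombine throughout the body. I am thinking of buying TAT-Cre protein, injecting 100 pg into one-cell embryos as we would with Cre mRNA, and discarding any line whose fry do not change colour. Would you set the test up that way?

No, because you could discard good lines. In zebrafish, 100 pg of TAT-Cre is too little to recombine a reporter detectably, and 0.5 ng leaves most larvae mosaic. It takes about 1 ng to convert most healthy ones completely. The gap may arise because mRNA is translated many times, or because some of the purified protein is inactive.

Medaka could need a different amount, so begin with a line you trust. Split its eggs among 0.5, 1, 2 and 5 ng and a mock injection, treating 2 ng as the first candidate. That is 2 nL at 1 µg/µL, but adjust volume and concentration to suit medaka. Inject into the cell itself. Avoid jumping to 10 ng, which leaves only about half of zebrafish embryos healthy.

Record early deaths and malformations, then score colour around hatching. Count a fish as fully converted only when its starting colour has gone, and check a few by PCR for the unrecombined allele. Test the new lines at the dose that gives the most healthy, fully converted fry.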